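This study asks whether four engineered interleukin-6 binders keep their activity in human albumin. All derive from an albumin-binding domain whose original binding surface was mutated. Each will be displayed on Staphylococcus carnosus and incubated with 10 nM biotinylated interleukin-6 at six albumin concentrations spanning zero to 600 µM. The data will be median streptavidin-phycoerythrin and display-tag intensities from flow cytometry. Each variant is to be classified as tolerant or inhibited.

The primary comparison will be against an interleukin-6 binder from another scaffold, measured at all six concentrations. This reference and the tag must lack albumin affinity. We will not assume a horizontal baseline, because abundant albumin may increase fluorescence specifically on target-binding cells. Non-binding controls cannot report that increase and will serve to flag nonspecific staining.

We define S as background-corrected intensity per unit display, and R as S divided by its albumin-free value. The endpoint is Q = R(variant)/R(reference). Variants with Q near one will be called as tolerant as the reference. A steadily declining Q will flag possible inhibition, even when raw intensity is level.

Declines will be compared with occupancy = T/[T + Kt(1 + A/Ka)], where T and A are free target and albumin, and Kt and Ka are their dissociation constants. Tight, mutually exclusive albumin binding should collapse the signal.

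The enhancement rests on little evidence, and Q is an unvalidated approximation that assumes equal proportional gains. A second reference will test that assumption. No increase will be reported as improved affinity.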